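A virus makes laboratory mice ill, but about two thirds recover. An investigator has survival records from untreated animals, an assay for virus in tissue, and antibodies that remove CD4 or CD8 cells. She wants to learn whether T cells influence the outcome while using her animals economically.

**1. Most people would first give both antibodies together. Why is that unreliable?**

It assumes that removing more cells has a larger effect. Because T cells can cause damage and hold each other in check, a partial response may be worse than none. Doubly depleted mice can resemble controls even when each single depletion is harmful.

**2. What should she run?**

She needs concurrent isotype, anti-CD4, anti-CD8, and combined groups, with each depletion tested against control by log-rank at 0.05/3. For 80% power, detecting a fall to one fifth surviving takes about 25 per group, while a fall to two fifths takes 70–80. Models disagree, and several show no reversal, so she should check hers through corrected comparisons of combined with single depletions.

**3. When may she dismiss T cells?**

She may stop only when confidence intervals for all three depletions exclude worthwhile effects. She must also examine daily weights and tissue virus at about three weeks, maintaining depletion throughout. Slower recovery or clearance indicates a role in resolving disease, even with unchanged survival.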